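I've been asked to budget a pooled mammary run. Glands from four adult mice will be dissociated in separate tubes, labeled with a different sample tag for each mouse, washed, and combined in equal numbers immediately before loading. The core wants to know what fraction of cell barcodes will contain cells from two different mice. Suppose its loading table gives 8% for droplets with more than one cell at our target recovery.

Can I trust the table for this tissue? I wouldn't use it to vouch for a mixed hormone-sensing and alveolar cluster, since those can carry doublet signatures well beyond the loading rate, probably because neighbors stay attached. But cells from different mice were never neighbors. They first meet just before loading and share droplets by chance, which is exactly what the table describes. With four equal contributions, three quarters of random pairs span two animals, giving 0.08 × 0.75 = 0.06. I'll tell the core to budget about 6%.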